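What is actually left in a tube after decanting? I've been reading about extracting drugs from plasma into detergent. With enough salt, watery liquid sits below the detergent as well as above it, and stays behind to be recorded as extract. What I take from this is that defining something as "the remainder" makes it absorb whatever I forgot to list.

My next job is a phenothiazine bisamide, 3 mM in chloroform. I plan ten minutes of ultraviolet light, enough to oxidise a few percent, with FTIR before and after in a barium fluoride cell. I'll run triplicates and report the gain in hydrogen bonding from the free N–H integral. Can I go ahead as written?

My "bonded" fraction is a remainder too: everything that no longer looks free. Any third population will be swept into it. Oxidised molecules could be my bottom layer, in which case I'd overstate the gain, or invent one.

It's tempting to subtract a few percent, as one could subtract a measured layer, but there the comparison breaks. In triarylamine amides, that many radical cations can alter the spectra of several times as many molecules, probably through mixed-valence association. Free N–H loss after photo-oxidation gives only an upper bound for them. I don't know that my compound behaves alike, but it needs checking.

So I'll add a time series, EPR and a dark control with the same history. If N–H loss tracks the radicals, oxidation may explain it. The triarylamine markers are 3200 and 1566 cm⁻¹ for oxidised species, and 3290 and 1655 cm⁻¹ for stacks, and I must locate my own equivalents. I'll write "at most Y% bonded, with R% radicals", and claim assembly only if the stack bands beat the control and scattering backs them up.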